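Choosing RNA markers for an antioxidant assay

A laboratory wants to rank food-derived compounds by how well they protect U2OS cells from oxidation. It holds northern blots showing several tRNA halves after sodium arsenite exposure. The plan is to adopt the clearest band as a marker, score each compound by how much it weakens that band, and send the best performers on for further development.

The conventional challenge is arsenite, but its halves persist even with the antioxidant N-acetylcysteine (NAC), so useful compounds could score as inactive. Challenge instead with 100 µM menadione for 2 hours. Arsenite only frees RNases from their inhibitor RNH1, and peroxide only inhibits the RTCB ligase. Menadione does both, giving strong halves that 5 mM NAC abolishes. Because findings differ among laboratories, verify this rescue before ranking anything. Include a non-thiol antioxidant control, since NAC and other thiols can react with menadione itself and thereby appear protective.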